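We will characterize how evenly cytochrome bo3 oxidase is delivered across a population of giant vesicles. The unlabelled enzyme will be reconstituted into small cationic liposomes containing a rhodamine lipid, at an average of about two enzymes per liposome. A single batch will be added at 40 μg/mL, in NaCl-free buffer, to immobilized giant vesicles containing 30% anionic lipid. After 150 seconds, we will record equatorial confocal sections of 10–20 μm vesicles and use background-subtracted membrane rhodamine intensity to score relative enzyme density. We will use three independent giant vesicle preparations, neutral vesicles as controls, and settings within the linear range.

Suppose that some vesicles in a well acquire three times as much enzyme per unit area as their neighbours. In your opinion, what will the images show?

If your map of enzyme density proved wrong despite clean controls, the likeliest blind spot would be that rhodamine follows lipid. With two enzymes per liposome, Poisson loading leaves roughly 14% empty, and the real fraction could be higher. Empty liposomes might fuse more readily, but every giant vesicle samples the same batch, so a shared preference changes the enzyme-to-dye ratio equally and cancels. Erasing a threefold difference would require neighbours of the same nominal composition to select very different liposomes, which is unlikely. Random loading also averages out over the hundreds or thousands of fusion events per vesicle.

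Neutral controls also wouldn't reveal liposomes that dock electrostatically without fusing. However, opposite charges in salt-free buffer favour rapid fusion, and dilution into the giant membrane relieves any self-quenching. Docking would have to supply a large and variable share of the signal to mislead you, and clusters would tend to appear as puncta.

I expect mostly continuous fluorescent rings, with the vesicles that acquired three times the enzyme per area appearing about three times as bright as their neighbours after background subtraction. Mean intensity around the whole ring is a reasonable measure of relative delivery, although it won't give absolute enzyme number, orientation or activity.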